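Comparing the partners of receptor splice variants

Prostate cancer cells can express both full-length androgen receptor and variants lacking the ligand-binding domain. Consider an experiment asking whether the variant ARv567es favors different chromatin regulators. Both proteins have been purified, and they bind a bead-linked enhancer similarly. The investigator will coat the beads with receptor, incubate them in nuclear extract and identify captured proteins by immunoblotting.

Receptor input should be chosen by measuring recruitment. Saturating the enhancer or matching amounts assumes that more receptor captures more coactivator, yet additional receptor can reduce recovery. This can happen below nominal DNA capacity and after free receptor has been discarded. The cause is unsettled, and the evidence is too narrow to predict which variants will behave this way.

First fix all other assay conditions. Carry a doubling series of each protein, such as 0.06 to 4 µg, through extract incubation and the final wash, including a receptor-free control and agonist for the full-length form. Detect an established common coactivator, a second coactivator and retained receptor, using a shared amino-terminal epitope. The working input for each protein is the lowest that gives near-maximal recovery of the first coactivator, provided the second also recovers well. Widen the series if its edge performs best. Working inputs may differ several-fold.

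Compare three independent pulldowns at these inputs, giving absolute recovery and (coregulator signal − receptor-free signal) / retained receptor. This ratio can vary with dose and does not measure affinity.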